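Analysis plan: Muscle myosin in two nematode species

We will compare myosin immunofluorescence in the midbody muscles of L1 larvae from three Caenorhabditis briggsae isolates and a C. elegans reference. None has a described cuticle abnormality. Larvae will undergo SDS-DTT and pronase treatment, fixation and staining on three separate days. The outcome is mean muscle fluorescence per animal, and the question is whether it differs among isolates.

**Eligible preparations.** Samples will qualify by reaching a common digestion endpoint. We will inspect 1–2 µL from each tube every few minutes. At the first increase in fragments and free cells, that tube will receive 900 µL L-15 with fetal bovine serum before washing and fixation. Its time will be recorded.

**Rationale.** Even within C. elegans, seemingly ordinary strains take 7 minutes or as long as 15–30. A single duration could make resistant isolates appear myosin-poor while destroying susceptible ones.

**Pilot.** Those times come from one laboratory and do not cover C. briggsae. We will first confirm in every isolate that the endpoint permits internal staining and preserves muscle.

**Exclusions.** Unstained preparations that remained intact at 30 minutes will be reported as technical failures and never entered as zeros. Scored animals must show staining with a control antibody against another internal protein. Heads and tails will be omitted because their cells can be lost.

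**Comparison.** We will compare preparation means, blocking by day, and check within each isolate whether fluorescence follows digestion time.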